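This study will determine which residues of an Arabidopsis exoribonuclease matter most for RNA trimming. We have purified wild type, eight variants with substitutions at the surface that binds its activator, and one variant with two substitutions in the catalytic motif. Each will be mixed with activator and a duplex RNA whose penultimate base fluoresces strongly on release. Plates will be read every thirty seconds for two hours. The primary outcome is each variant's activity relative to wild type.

The usual analysis assigns the catalytic mutant 0% and scales everything else accordingly. This conceals any activity it retains and makes slower variants appear negative. Surface substitutions can be the more disabling ones.

Precedent cannot justify that zero. Findings for SARS-CoV-2 nsp14 D90A/E92A conflict for unknown reasons, with limited support for nsp10-dependent activity by 2-aminopurine and none by FRET or gel. We will therefore pilot our own mutant and check it on a gel.

Enzyme-free substrate will define zero. Conversion will be (F − F_RNA)/(F_free − F_RNA), using equimolar intact RNA and free reporter. Reads will extend well past the wild-type plateau. We will compare lags and subsequent linear slopes per unit enzyme, because slow variants catch up at late endpoints.

No rising trace will be discarded as contaminated before we assay the separately purified activator and variant alone and combined, at matched concentrations. Comparable activity in either alone will suggest contamination. Activity requiring both will support intrinsic catalysis, without excluding wild-type carryover. Flat traces will be reported as "not detected", with conditions and detection limit.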